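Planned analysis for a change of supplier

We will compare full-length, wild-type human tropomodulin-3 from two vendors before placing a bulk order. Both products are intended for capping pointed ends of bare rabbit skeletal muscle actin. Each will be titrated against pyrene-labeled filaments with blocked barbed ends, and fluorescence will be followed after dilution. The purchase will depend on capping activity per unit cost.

Depolymerization will be the sole endpoint. It would be insufficient for human SH3BGRL or SH3BGRL-3, which inhibit growth of this actin at roughly 100 to 250 times lower doses than they need to slow loss. Both products here are tropomodulin-3, whose potencies in the two directions agree on bare muscle actin.

We will fit exponential decays, scale the rates to tropomodulin-free controls, and estimate each product's half-maximal concentration. We will multiply that concentration by the price per mole and order from the vendor with the lower figure.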